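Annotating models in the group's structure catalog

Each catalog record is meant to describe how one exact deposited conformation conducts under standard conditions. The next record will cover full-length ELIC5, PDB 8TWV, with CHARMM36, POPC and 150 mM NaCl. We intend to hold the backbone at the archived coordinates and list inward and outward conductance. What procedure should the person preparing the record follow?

1. Confirm what the number represents. When the goal is to reproduce ELIC5 recordings, deposited restraints give roughly fourfold too little inward conductance, and the protein should first relax for about a microsecond. This record concerns the deposited conformation itself, so relaxing would replace the object being measured.
2. Equilibrate the membrane and solvent with the backbone held to 8TWV at 5 kcal/mol/Å². This lets the surroundings settle while preserving the model.
3. Keep those restraints through three 150 ns runs at each of 0, ±100 and ±250 mV. Replicates show the counting noise, and the zero-voltage runs provide a baseline.
4. Fit positive and negative voltages separately, because a single slope would blur the asymmetry. Weak inward current is a valid result for this conformation under these conditions, whatever produces it.
5. Enter both values as the conductances of backbone-restrained 8TWV, together with the force field, lipid and salt, so that readers know what they describe. Complete the record using the deposited coordinates as planned.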